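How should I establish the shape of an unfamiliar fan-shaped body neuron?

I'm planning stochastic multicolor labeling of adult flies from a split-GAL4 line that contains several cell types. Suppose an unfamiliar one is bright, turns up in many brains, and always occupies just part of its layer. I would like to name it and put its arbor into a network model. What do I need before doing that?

Confirm the shape in a source independent of your line before you commit to it. Brightness and repetition feel convincing, but all your examples share whatever the line does to them.

In at least one split-GAL4 line, some fan-shaped body arbors cover only part of a layer, with one putative type reaching about two-thirds of the width. Many other arbors there are said to end early by varying amounts, although the same types are intact in other lines. Driver toxicity and incomplete reporter filling are both conceivable, and neither is established. You can proceed without knowing the cause:

1. Call your type putative, and state the line and how many examples you have.

2. Look for known layer-spanning types in your line, starting with existing images. Divide single-cell arbor width by layer width for those types, both in your line and in an unrelated one. Use the same reporter and several brains from each. If they fall short in yours, your target's width may be an underestimate. If they span the layer, a general problem with the line is unlikely, though the target remains unconfirmed. Skip this step if there are no such types.

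3. Find another driver that labels a recognizable example of your cell. This is the step that matters most. Ideally, keep the reporter and avoid both of your current hemidrivers.

4. If no such driver exists, look for the cell in an electron microscopy reconstruction. One specimen can support the shape, but will reveal little about differences among flies.

Your cell could well be naturally partial, as columnar neurons normally are. Accept that shape once the independent source reproduces it. For now, build one model with the arbor you see and another with it spanning the layer, and use only the predictions on which they agree.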